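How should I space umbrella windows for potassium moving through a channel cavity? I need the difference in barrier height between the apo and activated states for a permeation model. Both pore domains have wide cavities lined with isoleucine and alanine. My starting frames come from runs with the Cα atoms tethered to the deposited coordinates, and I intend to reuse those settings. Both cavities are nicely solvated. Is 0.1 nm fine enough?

That spacing is reasonable if the histograms overlap, but the tethers could erase the barrier you want. Hydrophobic cavities can close by dewetting, which may require the inner helices to move together. Side-chain freedom alone will not allow that.

After filling the cavities, remove all protein position restraints from both systems. Run at least 200 ns without voltage, extending until water counts and helix distances level off. Check that any shrinkage is modest, reproducible, free of lipid intrusion and absent from the activated pore. Then seed your windows from the relaxed structures, keeping the protein free.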